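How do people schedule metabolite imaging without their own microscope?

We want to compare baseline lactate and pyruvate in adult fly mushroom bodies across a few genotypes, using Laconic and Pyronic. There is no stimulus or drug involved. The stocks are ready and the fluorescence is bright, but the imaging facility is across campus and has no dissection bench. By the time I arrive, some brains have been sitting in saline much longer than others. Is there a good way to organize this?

Fix the brains at your own bench. People carry them over alive because they expect paraformaldehyde to wipe out the signal, but baseline genotype differences remain readable after a short, cold fixation. Meanwhile, unequal waits in saline can let metabolism drift.

Dissect all groups in PBS at the same circadian time and transfer each brain after the same brief interval into ice-cold 4% paraformaldehyde. Pick one fixation time from 30 to 45 minutes and stick to it. Rinse and mount everything alike.

At the facility, use the sensor's own fluorescence, exciting around 458 nm. Unmix the background and divide acceptor by donor emission, lobe by lobe, treating each brain as one replicate. The ratio goes up when the metabolite goes down.

Bring along Laconic brains soaked in either 40 mM lactate or plain PBS before fixing. The lactate group should read lower. Evidence for this approach is slim and slide lifetime is unknown, so if samples wait overnight, keep them dark at 4°C alongside those controls. Report relative differences only, since concentrations are not established.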